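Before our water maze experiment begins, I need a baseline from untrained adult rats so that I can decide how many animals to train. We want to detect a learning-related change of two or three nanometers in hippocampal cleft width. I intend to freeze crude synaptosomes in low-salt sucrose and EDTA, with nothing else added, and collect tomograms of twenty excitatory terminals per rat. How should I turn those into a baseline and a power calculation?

Build two baselines, one for terminals whose postsynaptic side is sealed and one for those retaining an open patch. Your protocol gives open clefts of approximately 40 nm, whereas sealed terminals, like intact synapses in culture, are in the low thirties. That gap exceeds the change you seek. If you pool them, a varying mix will inflate the variation between rats, and a different mix after training could imitate or hide learning.

Twenty terminals will yield only about four sealed ones, so raise your target to about fifty. Decide each terminal's class first, then measure around ten per class using unchanging membrane landmarks. Check in the first three preparations whether the open ones are reliably wider by several nanometers. If so, do not present their width as physiological. Even the sealed width earns that description only by matching intact synapses measured identically.

Calculate a mean per rat and a between-rat standard deviation for each class. Base the animal numbers on the sealed class, and register open width as a separate outcome.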